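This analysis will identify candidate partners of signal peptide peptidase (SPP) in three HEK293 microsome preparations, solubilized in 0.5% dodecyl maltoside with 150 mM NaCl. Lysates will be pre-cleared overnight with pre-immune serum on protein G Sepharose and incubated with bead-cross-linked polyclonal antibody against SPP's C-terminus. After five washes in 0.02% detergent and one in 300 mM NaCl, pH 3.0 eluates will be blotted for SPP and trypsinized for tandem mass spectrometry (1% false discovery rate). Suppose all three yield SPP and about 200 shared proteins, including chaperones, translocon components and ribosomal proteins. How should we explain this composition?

Chaperones, translocon subunits and ribosomes are plausible neighbours of SPP, but they are also among the most abundant components of rough microsomes, so the question is how much would survive your washes without SPP. As a rough estimate, 1 mg of input with only 0.01% carryover leaves 100 ng. Spread over 200 proteins of 50 kDa, that averages 10 fmol each, comfortably detectable by mass spectrometry. Ribosomes alone could supply up to about 80 names. Background is therefore large enough to explain most of your list.

Pre-clearing will not exhaust that supply. The beads might adsorb micrograms from a pool of hundreds of micrograms, leaving plenty to stick to the fresh beads. The overnight incubation also gives solubilized membrane proteins time to unfold and recruit chaperones, and pre-immune serum cannot remove cross-reactivities peculiar to the immune antibody. Acid then releases background along with SPP. All of this would repeat across preparations, and the 1% false discovery rate only concerns whether proteins were correctly identified.

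I also considered detergent running short during washing, but 0.02% dodecyl maltoside is about twice its critical micelle concentration, so wholesale aggregation is unlikely. The washes will, however, lose real partners that dissociate within seconds or minutes, while large particles held by many contacts can remain.

I would describe the result as proteins recovered in an SPP immunoprecipitate, probably dominated by abundant microsomal background, with some real partners that cannot yet be distinguished. It does not establish that SPP associates with the translocon or folding machinery. Run the same antibody on SPP-knockout microsomes, or use peptide-blocked antibody and cross-linked control IgG as a weaker alternative, and analyse those eluates quantitatively alongside yours. Nominate proteins by enrichment over the control, then confirm the best by reciprocal immunoprecipitation.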